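A coating test is meant to show how much virus a treated surface removes, usually by comparison with bare steel. During long wet contact, however, steel itself can sharply reduce recovery of some viruses, so a working coating scores nothing. Any reference that produces the measured effect can cancel a real result.

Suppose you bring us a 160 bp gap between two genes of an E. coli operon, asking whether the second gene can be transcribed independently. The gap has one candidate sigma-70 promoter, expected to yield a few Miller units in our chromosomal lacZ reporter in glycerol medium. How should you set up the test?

Our no-insert strain is your bare steel, because it gives a signal unaided. Inserting DNA can lower that background, possibly by reducing read-through from upstream. A weak promoter may merely make up the difference, and you would wrongly declare the gene wholly dependent on the operon's promoter, however well your replicates agreed.

The shift's size and direction can vary between inserts, so we recommend measuring your fragment's own background. Change the candidate's −11 adenine to thymine, keeping length and junctions identical. Assay intact, mutant and no-insert strains together, and subtract the mutant mean from the intact mean. A reproducible drop on mutation shows activity. Without that mutant or transcript evidence, we report readings near the no-insert value as unresolved.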